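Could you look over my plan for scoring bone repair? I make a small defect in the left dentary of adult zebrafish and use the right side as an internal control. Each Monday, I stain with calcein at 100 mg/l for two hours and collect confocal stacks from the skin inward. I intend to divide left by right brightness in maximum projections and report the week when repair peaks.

Your projections include the skin, where each side carries breeding tubercles whose dead caps absorb calcein. Either side can shed and darken within a day, then stain again 7–14 days later. Shedding on the right could therefore create your repair peak.

Reslice every stack into side views and identify the hollow cones above the dentary by shape and depth, since brightness cannot distinguish them. Remove the epidermal layer digitally on both sides, resetting the boundary each week. Only then project, subtract background and calculate your ratio. Verify the label's location in final cryosections.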